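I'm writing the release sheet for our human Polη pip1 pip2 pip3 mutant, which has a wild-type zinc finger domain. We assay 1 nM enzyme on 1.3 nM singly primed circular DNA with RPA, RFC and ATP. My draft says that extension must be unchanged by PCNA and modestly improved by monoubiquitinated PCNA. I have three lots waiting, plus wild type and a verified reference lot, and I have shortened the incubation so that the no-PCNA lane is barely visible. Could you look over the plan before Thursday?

Your enzyme has no PIP box left, yet RFC will still load clamps onto its substrate. Loading appears to obstruct the primer end, and the zinc finger gives stimulation only alongside at least one PIP box. Expect both clamps to reduce extension. Your draft would fail good lots.

First, lengthen the incubation, because a barely visible baseline cannot reveal a decrease. Try 10 minutes at 30°C with 360 nM RPA, 10 nM RFC, 20 nM clamp trimer, 50 mM NaCl and 10 mM magnesium chloride.

Next, quantify the fraction of primers beyond a fixed length and divide each clamp value by that lot's no-PCNA value. Release a lot when its basal activity matches the reference and both ratios are below one. Wild type must give ratios above one with the same reagents.

Equal lanes call for a check of loading and saturation, whereas stimulation suggests a swapped tube or contaminating polymerase. The pattern rests on limited gel evidence, so get your cutoffs from repeated runs of the reference, and leave out RFC once to test whether inhibition requires loading.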